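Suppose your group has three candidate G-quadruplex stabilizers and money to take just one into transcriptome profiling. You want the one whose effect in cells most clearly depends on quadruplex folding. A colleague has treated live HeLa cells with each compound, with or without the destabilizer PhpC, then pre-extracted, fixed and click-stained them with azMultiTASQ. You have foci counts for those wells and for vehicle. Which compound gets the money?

First get counts for cells given only PhpC, even if that means repeating the plate. With this staining, the destabilizer can itself add foci, perhaps half as many again in nuclei and four to five times as many in cytoplasm. A combination well can therefore match the compound-only well even when the compound's effect has largely gone, and you would discard a good candidate.

So run vehicle (V), ligand (L), PhpC (P) and both (PL) together, giving 20 µM PhpC an hour before four hours of ligand. For each compound, compartment and independent experiment, calculate R = (PL/P)/(L/V). You want L/V clearly above one and R below one, and you test log R against zero across experiments.

Now, a bigger denominator shrinks any ratio. So also require PL − P to be smaller than L − V, check that crowded foci remain countable, and report P/V. The evidence behind this assay is thin, so before spending the money, confirm your favorite with the same four conditions stained for γH2AX.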